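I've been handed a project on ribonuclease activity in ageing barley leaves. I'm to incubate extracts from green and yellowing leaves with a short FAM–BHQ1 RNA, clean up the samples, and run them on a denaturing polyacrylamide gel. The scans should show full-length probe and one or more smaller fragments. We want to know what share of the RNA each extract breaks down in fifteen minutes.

To turn light into amounts, I need to know how bright the full-length probe is beside its fragments. It's tempting to assume BHQ1 keeps it nearly dark. Yet a 12-nucleotide FAM–BHQ1 ribozyme substrate is a bit over half as bright as its product on a 20% denaturing TBE gel. That isn't established for my probe, but I should allow for it. An oversized quenching factor could hide much of the breakdown, while plain band proportions would exaggerate it.

So I'll take one digest from zero to its plateau and put equal amounts on the same gel as the leaf samples. After scanning unstained and removing background, I'll add up the labelled fragments as P and call the full-length band S. The rise in P divided by the fall in S gives my factor, f. The share degraded is P/(P + f × S).

Extracts may make tiny fragments that get lost during cleanup, so I'll make sure that denominator holds steady along the time course. I'll run the calibration digest first and use its gel factor for the leaf comparison.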